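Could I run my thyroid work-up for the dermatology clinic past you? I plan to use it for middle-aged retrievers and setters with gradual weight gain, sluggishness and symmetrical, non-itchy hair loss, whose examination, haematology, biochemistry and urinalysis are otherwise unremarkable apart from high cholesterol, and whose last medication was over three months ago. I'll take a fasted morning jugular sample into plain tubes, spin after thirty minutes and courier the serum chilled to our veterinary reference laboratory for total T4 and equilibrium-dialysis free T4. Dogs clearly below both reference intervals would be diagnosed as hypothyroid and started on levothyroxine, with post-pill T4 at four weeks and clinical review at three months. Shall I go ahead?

The likeliest route to a wrong diagnosis would be a dog with a normal thyroid whose hormones are suppressed by something else. Non-thyroidal illness commonly lowers total T4, but dialysis free T4 is much more resistant (though results in sick dogs with low total T4 vary widely between laboratories) and generally falls with more severe disease, which is unlikely given the examination and laboratory findings. Glucocorticoids, phenobarbital and sulphonamides can lower both, but three months without medication makes a lingering effect improbable.

Hyperadrenocorticism deserves thought because it can cause hair loss, weight gain, high cholesterol and low thyroid hormones. However, it usually also brings raised alkaline phosphatase, dilute urine, a stress leukogram or characteristic physical changes, and these dogs have none. Naturally low thyroid values are chiefly a problem in sighthounds and a few other breeds, and are unlikely to explain two clearly low results in a symptomatic retriever or setter.

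Thyroid hormone autoantibodies are relevant, especially in setters, because they can falsely raise total T4. They do not interfere with dialysis free T4, so they would produce a discordant result, not a false diagnosis, and the plan does not claim to exclude disease in such dogs. Adding TSH would contribute little when both hormones are clearly low in this population, since it is normal in roughly a quarter of hypothyroid dogs. Prompt separation and chilled transport suit both assays.

Post-pill T4 cannot confirm the diagnosis, because it would rise in any treated dog. The three-month review provides a more useful check, as activity, weight and coat should all be improving by then, and a poor response despite adequate concentrations would reopen the question.

Go ahead as planned. With this clinical picture and both results clearly low, the risk of misdiagnosis is small, and confidence in starting treatment is high.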